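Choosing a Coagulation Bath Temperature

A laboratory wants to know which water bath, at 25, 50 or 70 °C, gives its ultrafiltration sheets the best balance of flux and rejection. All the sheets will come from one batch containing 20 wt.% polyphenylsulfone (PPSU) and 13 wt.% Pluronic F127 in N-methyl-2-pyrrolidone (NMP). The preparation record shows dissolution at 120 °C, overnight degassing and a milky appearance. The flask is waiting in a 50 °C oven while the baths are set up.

This composition is two-phase from 20 °C to NMP's boiling point, so no oven setting will clear it. Casting it now would confuse bath effects with variation in the separated solution.

First cool the sealed flask, remix any layers, and chill it to about −16 °C. The necessary duration is unknown, so start with overnight. Let it return only to room temperature and confirm that it is transparent. Because demixing resumes slowly, this metastable liquid can be cast promptly on unheated plates. Keep every film at room temperature until it enters its assigned bath.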